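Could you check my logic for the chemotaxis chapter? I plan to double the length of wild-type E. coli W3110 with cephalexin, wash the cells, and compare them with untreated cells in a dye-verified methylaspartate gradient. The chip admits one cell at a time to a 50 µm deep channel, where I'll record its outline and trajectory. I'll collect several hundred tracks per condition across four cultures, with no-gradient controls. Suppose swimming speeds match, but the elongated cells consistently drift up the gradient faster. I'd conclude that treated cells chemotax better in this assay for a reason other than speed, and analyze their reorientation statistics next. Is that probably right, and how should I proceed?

The claim concerns how well cells climb an attractant gradient, and the measurement is the drift of individual tracks, so the issue is whether anything else could produce a consistent difference in drift. Residual flow or channel asymmetry could act differently on long and short cells, but either should also appear without a gradient. The dye confirms the gradient's shape, and single cells will not appreciably reshape a field of methylaspartate, which they do not metabolize.

The treatment itself comes next. Cells can resume division once cephalexin is washed out, so a treated cell need not remain long. Here, however, every trajectory comes with an outline, which establishes length at the time of measurement. Cephalexin might also change something besides length, but the proposed conclusion refers to treated cells and does not yet assign a cause. The inlet could favor good swimmers, although matching speeds make a large difference in selection for vigor less likely.

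The walls deserve more thought. In a channel 50 µm deep, cells can spend considerable time circling near surfaces, and length may alter that tendency. This could contribute to the advantage and limit its extension to open liquid. It would still be better chemotaxis in this assay for a reason other than speed. The result is also physically plausible, since a longer body undergoes less rotational diffusion and holds its heading better while comparing concentrations over time.

The conclusion is therefore probably right, and the work should go ahead as planned, with the four cultures serving as the replicates for drift relative to the no-gradient controls. Reorientation is the sensible next analysis, comparing run durations up and down the gradient, turn angles and directional persistence within runs.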